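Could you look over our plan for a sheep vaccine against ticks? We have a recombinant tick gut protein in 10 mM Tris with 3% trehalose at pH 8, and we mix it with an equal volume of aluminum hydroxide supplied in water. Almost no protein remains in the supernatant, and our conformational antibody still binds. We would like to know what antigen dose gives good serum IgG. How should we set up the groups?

Add salt before you choose a dose. Ionic strength is I = ½Σcz², summed over each ion's concentration c and charge z. Your Tris supplies about 5 mM, trehalose supplies nothing, and the adjuvant halves the total. With so little salt, alum can bind nearly everything yet immunize poorly, so you could settle on far more antigen than you need.

1. Prepare a version with 140 mM NaCl in the final mixture. For your equal-volume mix, that means 280 mM on the protein side, provided the protein stays soluble.
2. Repeat the adsorption and antibody-binding checks. About three-quarters bound is acceptable.
3. Fix the mixing and holding times, and confirm that batches settle alike.
4. Immunize at three antigen doses spanning a hundredfold range, with aluminum constant and an antigen-only control.
5. Choose by IgG across doses, ideally backed by a functional assay.

Evidence for the salt effect is narrow and comes from mice, so include your present recipe to check it in sheep. If you can afford only one formulation, take the salted one.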